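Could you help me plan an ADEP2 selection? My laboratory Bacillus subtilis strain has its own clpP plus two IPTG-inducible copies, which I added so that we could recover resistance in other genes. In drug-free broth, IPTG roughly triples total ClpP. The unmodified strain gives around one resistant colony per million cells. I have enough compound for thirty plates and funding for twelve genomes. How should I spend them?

Most people would plate heavily and sequence the first twelve survivors. You could easily get twelve clpP mutants, because assembly-defective subunits from one copy can capture and disable the normal protein. Assume an unchanged frequency and pilot 5 × 10⁷ cells per plate beside the parent, expecting about fifty colonies. Repeat your protein measurement with ADEP2 present, since native induction can dwarf that IPTG boost. Expect strong resistance from native mutations and milder resistance from insert mutations. Sequence all three copies and promoters individually, and spend your genome budget only on isolates with none altered.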